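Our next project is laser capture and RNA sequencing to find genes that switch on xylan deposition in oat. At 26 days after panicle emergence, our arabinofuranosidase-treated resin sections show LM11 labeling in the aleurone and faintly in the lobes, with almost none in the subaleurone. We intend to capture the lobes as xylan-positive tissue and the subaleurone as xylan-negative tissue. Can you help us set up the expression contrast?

The usual approach is to define capture zones from the enzyme-treated image, but that risks choosing a negative group full of xylan. Oat subaleurone walls remain nearly invisible to LM11 after arabinose removal and become strongly labeled after NaOH, which probably removes obstructing acetyl groups. Your gene list would then be attributed to an on/off difference that does not exist.

Redraw the zones first, using sections separate from those for RNA. After 30 minutes in 2 M urea and a PBS wash, compare NaOH with arabinofuranosidase and buffer on consecutive sections. Optimize from 0.1 M NaOH for 30–60 minutes at room temperature, taking the lowest dose that saturates labeling and preserves the tissue. Restore neutral pH, block, and run your LM11 staining with matched camera settings. Verify that the extra signal is lost with xylanase and with wheat arabinoxylan competition.

If the subaleurone lights up, abandon the positive-versus-negative contrast. You could still compare the zones, paired within grains, as tissues differing in xylan accessibility. Treat acetylation genes as candidates only, because alkali alters walls in other ways too.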